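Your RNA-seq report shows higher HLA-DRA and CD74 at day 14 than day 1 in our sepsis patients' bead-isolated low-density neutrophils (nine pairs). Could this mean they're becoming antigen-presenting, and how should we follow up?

It could, but my first suspicion is monocyte carryover. If you used CD66b beads, these can capture CD66b-low CD14-positive monocytic cells in sepsis, so high CD66b purity doesn't rule it out. Monocyte HLA-DR typically falls early in sepsis and then recovers, and monocytes yield more RNA than mature neutrophils, so even modest, constant contamination could give this result. Neutrophils can acquire class II, particularly with interferon gamma or GM-CSF, but two transcripts don't establish antigen presentation.

I'd follow up in this order:

- Check the existing data for monocyte (VCAN, CSF1R, MAFB), B cell (MS4A1, CD79A) and dendritic cell (FCER1A, CD1C) transcripts, alongside any purity records, especially CD14 staining. If these track HLA-DRA across the nine pairs, contamination is likely, although flat levels don't exclude it.

- Look for a coordinated rise in CIITA, HLA-DMA, HLA-DMB and CD86. Also check MME, MPO and LTF, since the maturity mix may have shifted by day 14.

- Stain fresh bead-isolated samples from both time points for HLA-DR, CD86, CD66b, CD14 and CD10, with Fc block, live singlet gating and a fluorescence-minus-one control. Keep monocytes in the scatter gate and separate CD66b-high CD14-negative from CD66b-low CD14-positive cells. This is the deciding experiment, because it shows which cells carry the protein.

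If the CD66b-high CD14-negative neutrophils are clearly positive, sort them to high purity and test whether they activate autologous memory CD4 T cells with a whole recall antigen, using class II blockade and monocytes as controls. Until then, describe the finding as increased class II transcripts in a neutrophil-enriched fraction that may include monocytic cells.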